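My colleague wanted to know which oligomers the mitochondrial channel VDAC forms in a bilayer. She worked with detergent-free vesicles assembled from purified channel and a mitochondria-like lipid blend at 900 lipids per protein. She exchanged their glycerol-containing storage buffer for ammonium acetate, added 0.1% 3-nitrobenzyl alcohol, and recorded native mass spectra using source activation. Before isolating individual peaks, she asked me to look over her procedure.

Her preparation is appropriate, and she should continue with it. The point to review is whether the strength of the additive suits the amount of lipid around each protein.

I would have questioned it for vesicles formed directly from cellular membranes at roughly 30–50 lipids per protein. Such vesicles should need less help releasing their complexes, and they are prone to aggregating during lengthy fragmentation runs. There, 5% (v/v) plain glycerol is a sensible starting choice because it combines modest supercharging with membrane stabilization.

Her blend imitates mitochondrial lipids, but at 900 lipids per protein it has none of the organelle's crowding. This is the kind of sample for which strong superchargers are used, so she has no reason to put the glycerol back or weaken the additive.

She can now isolate each candidate oligomer, eject a subunit, and confirm that product masses and charges account for the parent ion. She should allow for lipid adducts in the assignments and use the same emitter size and placement for replicates, so that charging remains comparable.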